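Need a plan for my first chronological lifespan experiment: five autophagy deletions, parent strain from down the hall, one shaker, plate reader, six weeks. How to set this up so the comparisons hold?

Start by confirming that the parent matches your deletions in background, mating type and auxotrophies, since marker differences alone can shift lifespan. If it doesn't, get their true parent or remake the deletions.

Use week one to verify the strains by PCR and pilot the readout, leaving time for two runs of about 17 days. Grow three separate colonies per strain, making 18 cultures. Inoculate at OD600 0.05 into 10 mL of synthetic complete with 2% glucose in 50 mL flasks, at 30°C and about 220 rpm. Use one batch of medium, randomize positions, and weigh flasks to track evaporation.

Call day three 100% survival, then sample every two days, since autophagy mutants may die early. Transfer 5 µL into 145 µL of YPD and read OD600 every 15 to 30 minutes for 24 to 36 hours. Each delay of one doubling time, relative to that culture's day three curve, means survival has halved. Check two ages by colony counts, or use counts throughout if the reader can't incubate and shake.

Compare areas under the survival curves, treating each flask as one replicate and including run in the analysis.

Acidification drives much of the death in this medium, so add cultures buffered to pH 6 in the second run if space allows. Buffering is also your fallback if everything dies too quickly to separate.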